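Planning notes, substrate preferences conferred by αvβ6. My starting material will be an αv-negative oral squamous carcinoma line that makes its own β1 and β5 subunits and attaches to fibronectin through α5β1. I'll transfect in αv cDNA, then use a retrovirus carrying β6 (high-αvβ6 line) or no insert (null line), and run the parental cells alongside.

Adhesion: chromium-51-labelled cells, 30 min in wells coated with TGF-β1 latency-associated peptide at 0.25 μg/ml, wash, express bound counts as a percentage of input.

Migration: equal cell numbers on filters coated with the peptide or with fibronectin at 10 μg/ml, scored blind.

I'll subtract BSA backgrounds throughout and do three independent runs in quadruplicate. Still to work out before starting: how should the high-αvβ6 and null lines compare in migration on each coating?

I'll start with the receptors each line will carry. Restoring αv lets the endogenous subunits form αvβ5 and possibly αvβ1, so my null line has those as well as α5β1. The high line adds αvβ6, which binds both latency-associated peptide (LAP) and fibronectin.

If I reached a wrong answer with clean BSA backgrounds and parental cells that ignored LAP, where would it have come from? I'd trace it to the αv transfection and my assumption that an empty vector means no LAP receptor. Both αvβ1 and αvβ5 can recognise LAP, and any endogenous β6 could now reach the surface too. The parental cells can't reveal this because they lack αv. To erase the contrast, though, those receptors would have to rival abundant αvβ6 on a sparse coating. Since αvβ1 and αvβ5 bind LAP much more weakly, and a little endogenous β6 is unlikely to match retroviral expression, I expect a modest background at 0.25 μg/ml. Anything larger would show in the null line's adhesion counts.

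Could α5β1 hide the difference on fibronectin? Both lines should attach well at 10 μg/ml, but hiding a migration difference would require α5β1 already to support nearly maximal movement. Good attachment doesn't imply that, and αvβ6 adds both another fibronectin receptor and signalling that promotes motility. I expect the shared receptor to raise the baseline and narrow the fold difference, provided I score before most cells have crossed.

My prediction is therefore that the high-αvβ6 line will migrate more than the null line on both coatings. On LAP the contrast should be large, with the null line at or modestly above background. On fibronectin both should migrate, with a smaller relative advantage for the high line. I can go ahead as planned.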